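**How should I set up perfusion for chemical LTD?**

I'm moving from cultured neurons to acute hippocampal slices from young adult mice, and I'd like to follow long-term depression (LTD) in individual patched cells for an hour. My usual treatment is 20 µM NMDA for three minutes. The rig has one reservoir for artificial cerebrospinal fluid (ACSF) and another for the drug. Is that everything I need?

**Best answer:** Add a third reservoir holding 100 µM APV to block NMDA receptors, and prime its tubing. Run it for five minutes, arriving the moment NMDA delivery finishes, then resume ACSF. Make everything up with 1.3 mM Mg²⁺ and 1 mM ascorbate. You can still induce LTD because the block follows induction.

Simple washing can work in cultures, but in your slices some cells may depolarize irreversibly, probably from NMDA retained in the tissue. That observation is only qualitative, so track how many of your first cells repolarize.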